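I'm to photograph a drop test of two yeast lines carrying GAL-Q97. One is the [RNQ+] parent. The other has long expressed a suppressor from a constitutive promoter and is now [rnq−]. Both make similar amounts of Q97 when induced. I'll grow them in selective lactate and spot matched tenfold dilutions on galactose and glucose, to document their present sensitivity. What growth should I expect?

A silenced Q97 construct could mimic resistance, but both lines express it.

Going straight onto galactose makes me think about whether protection can arrive before the damage does. A suppressor induced alongside Q97 may save only scattered colonies, and give even spots only after overnight preinduction, probably because removing Rnq1 seeds takes time.

For that to happen, protection must still be developing when the cells are plated. In my second line the suppressor is already present and the prion is already gone. Q97 toxicity in this assay depends on that prion, so these cells are resistant from the outset.

I expect even growth of that line on galactose, strong inhibition of the parent, and similar glucose spots. I'll spot directly from lactate and take the photograph.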